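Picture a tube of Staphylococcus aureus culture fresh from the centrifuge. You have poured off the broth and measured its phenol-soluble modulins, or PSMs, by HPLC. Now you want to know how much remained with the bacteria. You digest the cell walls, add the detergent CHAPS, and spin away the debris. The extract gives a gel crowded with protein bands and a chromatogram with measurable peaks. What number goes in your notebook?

Whatever you write, do not write "total" beside it. Had you skipped the digestion and just washed the cells in CHAPS, you would expect more PSM. Your crowded gel shows that the cells broke, but it cannot tell you whether these peptides stayed in solution.

Why might they disappear? PSMs have a greasy face and a water-loving face. Bursting a cell exposes proteins and lipids that could catch them and drag them down during the spin. That is only a hypothesis, and the loss itself rests on slim evidence, so split a pellet and see how large it is in your strain.

For the measurement, keep your bacteria in one piece. Give the cells from 5 ml of culture 300 µl of either 2% CHAPS or 6 M guanidine hydrochloride. Vortex for ten minutes, spin for five at 20,000g, and prepare the liquid for HPLC. On a gel loaded with equal cell equivalents, you now want fewer bands than the lysate gave.

Call your result extractable surface PSM. And resist subtracting it from the lysate to find what was inside, because you could easily calculate a negative mass.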